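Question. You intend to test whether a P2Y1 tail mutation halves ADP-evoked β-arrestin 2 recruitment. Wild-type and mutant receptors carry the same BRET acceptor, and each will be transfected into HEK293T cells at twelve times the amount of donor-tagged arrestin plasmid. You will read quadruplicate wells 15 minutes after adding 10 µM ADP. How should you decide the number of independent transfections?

Model answer. Sample size depends on the size of the effect, and this design measures the effect with one component in large excess. Where a component is slightly active unprompted, mass production raises the floor and squeezes the responses being compared. Bacterial sensors show this when abundant BjaR activator switches on its reporter without inducer, reducing fold induction.

P2Y1 likewise has activity without ligand. At high expression it has already recruited arrestin, and the wild-type response to ADP can be undetectable. No number of replicates will reveal a halving of that. The mutation could be wrongly declared harmless, or even seem to improve the response if it relieves basal recruitment.

Receptor dose must therefore be settled before replication. For both constructs, combine 100 ng of arrestin plasmid with seven receptor amounts spanning 1 to 1,000 ng per well of a six-well plate, keeping total DNA constant. Measure vehicle, ADP and the inverse agonist MRS2500 at 1–10 µM. A raised baseline that drops with MRS2500 but scarcely responds to ADP marks excessive expression. Select the level with the largest reproducible wild-type increase, probably a low one, and match the mutant's expression to it. Then calculate the number of transfections from half that increase and the variation between transfections at that level.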